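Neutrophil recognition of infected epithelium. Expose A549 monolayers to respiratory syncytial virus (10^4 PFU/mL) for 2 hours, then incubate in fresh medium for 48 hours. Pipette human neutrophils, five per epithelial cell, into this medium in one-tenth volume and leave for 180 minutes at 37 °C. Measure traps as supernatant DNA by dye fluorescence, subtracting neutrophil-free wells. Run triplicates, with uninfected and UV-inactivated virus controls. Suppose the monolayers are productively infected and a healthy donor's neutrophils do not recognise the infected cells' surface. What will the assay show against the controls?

The measured DNA can come from epithelium or neutrophils. Infected A549 cells shed some during the 48 hours, but matched neutrophil-free wells subtract that contribution. Additional epithelial damage caused by neutrophils would escape subtraction, while traps stuck to the monolayer would be left behind at sampling. These effects alter the signal's size, but the larger issue is what triggers release.

The medium change removes most of the inoculum, yet productive infection then refills the medium for two days with progeny virus, shed viral proteins and cytokines such as IL-8. Adding neutrophils in one-tenth volume leaves all of this at roughly 90% strength. Respiratory syncytial virus, including its fusion protein, can trigger traps directly, and 180 minutes is long enough. The accumulated virus may well exceed the original inoculum, so this is a substantial stimulus.

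Neither control reproduces it. Uninfected wells contain no virus, while UV-inactivated virus is largely removed after two hours and produces no progeny. Neutrophil-free subtraction cannot remove DNA that neutrophils release in response to the medium.

Infected wells will therefore probably show clearly more DNA than both controls, which should stay near baseline, even though the neutrophils do not recognise the cell surface. The result would falsely suggest recognition. The monolayers should be washed and given fresh medium immediately before neutrophils are added. Because virus release continues, neutrophils should also be tested with cell-free medium conditioned for three hours by washed infected cells, or across a virus-permeable insert. Only an excess requiring contact would support surface recognition.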